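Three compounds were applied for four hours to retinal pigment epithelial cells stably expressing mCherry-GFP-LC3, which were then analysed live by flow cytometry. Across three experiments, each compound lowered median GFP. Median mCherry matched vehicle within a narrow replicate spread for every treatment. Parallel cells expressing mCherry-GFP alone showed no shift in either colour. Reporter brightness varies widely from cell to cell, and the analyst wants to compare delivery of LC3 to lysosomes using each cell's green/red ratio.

Write a cell's green signal as G = aEu and its red signal as M = bEv. Here E is its expression level, a and b are brightness constants, u is the fraction of reporter neither quenched nor degraded, and v is the fraction not yet degraded. Division gives G/M = (a/b)(u/v), which eliminates E.

Trouble arises when treatment speeds mCherry degradation enough for v to fall alongside u. The ratio then cancels real flux, and each channel needs its own score, corrected against cells lacking the LC3 fusion.

Here, mCherry matched vehicle under every treatment, and the control line showed no nonspecific shift that could mask a loss. Thus v is effectively constant, and the ratio follows u while reducing expression noise.

Go ahead and calculate G/M for each live, single, reporter-positive cell. Take each well's median and divide by that of same-plate vehicle. Lower values indicate greater delivery to acidic compartments, though they do not establish greater degradation. Red stability varies among laboratories, so recheck it whenever the line, treatment or duration changes.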